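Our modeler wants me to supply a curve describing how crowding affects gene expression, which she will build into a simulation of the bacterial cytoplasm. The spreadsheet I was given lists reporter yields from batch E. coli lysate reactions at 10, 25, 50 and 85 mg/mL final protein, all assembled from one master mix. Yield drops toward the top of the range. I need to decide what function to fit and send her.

A quick fit would blame crowding for a loss that may largely come from the recipe. Denser lysate needs more nucleoside triphosphates (NTPs), and one master mix gave every tube the same amount. Before fitting, I will test the usual, doubled and tripled NTP levels at each lysate concentration and adjust magnesium around each best level. I cannot simply triple them everywhere, because that would inhibit the dilute end. Much of the drop may disappear. She will get the curve of optimized yields, with the NTP level stated for every point.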